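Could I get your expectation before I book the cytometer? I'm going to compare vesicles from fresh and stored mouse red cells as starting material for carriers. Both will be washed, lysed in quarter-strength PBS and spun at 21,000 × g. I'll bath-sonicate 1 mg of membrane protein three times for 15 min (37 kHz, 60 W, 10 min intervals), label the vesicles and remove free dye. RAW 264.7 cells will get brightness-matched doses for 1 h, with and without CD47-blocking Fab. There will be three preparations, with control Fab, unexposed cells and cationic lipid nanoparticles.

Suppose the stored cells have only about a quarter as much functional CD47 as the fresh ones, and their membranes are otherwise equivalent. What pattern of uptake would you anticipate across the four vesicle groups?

Let's follow CD47 from cell to macrophage. Lysis removes haemoglobin, but CD47 spans the membrane five times, so it pellets with the ghosts. Could 45 minutes of sonication destroy it? Bath sonication mainly breaks and reseals membranes, and is unlikely to extract such a protein. We would need to lose most of its activity to erase the contrast, whereas partial loss in both preparations preserves the fourfold difference. Heating is the plausible route to damage, so we should use the intervals to keep the bath cool.

Some vesicles will reseal inside out, hiding CD47 and exposing phosphatidylserine. That adds uptake which the Fab cannot change, but equivalent membranes should suffer equally, narrowing the gap without reversing it. At the cytometer, matched brightness makes the signals comparable, and the Fab adds no Fc-driven uptake.

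We should therefore see the lowest uptake with unblocked fresh vesicles and more with unblocked stored vesicles. The two blocked groups should be highest and about equal, so blocking produces a larger rise for fresh than for stored material. Unblocked stored vesicles may already be near that ceiling, and we shouldn't expect a fourfold uptake difference, because CD47 is only one influence on uptake.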